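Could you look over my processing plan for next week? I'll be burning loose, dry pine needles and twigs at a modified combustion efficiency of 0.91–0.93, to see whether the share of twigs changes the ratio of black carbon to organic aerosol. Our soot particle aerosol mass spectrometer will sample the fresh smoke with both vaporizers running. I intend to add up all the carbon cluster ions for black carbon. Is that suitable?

A hasty verdict would write off your ratios as inflated, confusing your smoke with that from smoldering duff or damp, packed litter. There, at efficiencies just below 0.80, C₅⁺ and heavier ions dominate apparent black carbon, and counting only C₁⁺–C₄⁺ restores agreement with thermal-optical filters.

Your efficiency of 0.91–0.93 means mainly flaming combustion, where the complete sum agrees with filters already. Go ahead as planned: add all the clusters, apply your normal calibration, divide by organic aerosol, and compare the twig mixtures.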